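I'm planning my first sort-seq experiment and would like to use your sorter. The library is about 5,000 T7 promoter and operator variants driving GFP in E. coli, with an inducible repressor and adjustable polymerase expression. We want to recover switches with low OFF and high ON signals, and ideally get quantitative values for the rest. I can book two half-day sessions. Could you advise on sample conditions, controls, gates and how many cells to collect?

I would use the first session to sort uninduced and induced cultures separately into six log-spaced GFP bins each, and the second for a replicate. That gives both switch rankings and quantitative values.

Beforehand, choose one polymerase level that preserves growth and repression. Keep it modest, because even with saturating repressor, OFF rises with polymerase level and promoter strength, and keeps rising after ON has plateaued. Bring filtered, mid-log cells in cold PBS at about 5 million/mL, plus nonfluorescent, no-polymerase, unrepressed and known-switch controls.

Trigger on side scatter, gate singlets and keep detector settings fixed. Collect about a million cells per condition (200 per variant) at a few thousand events per second, into rich medium.

Record each bin's population fraction, sorted count and median fluorescence, since you need these to weight the reads. Keep outgrowth short and uninduced, sequence the unsorted library too, and retest about 20 clones individually for calibration.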